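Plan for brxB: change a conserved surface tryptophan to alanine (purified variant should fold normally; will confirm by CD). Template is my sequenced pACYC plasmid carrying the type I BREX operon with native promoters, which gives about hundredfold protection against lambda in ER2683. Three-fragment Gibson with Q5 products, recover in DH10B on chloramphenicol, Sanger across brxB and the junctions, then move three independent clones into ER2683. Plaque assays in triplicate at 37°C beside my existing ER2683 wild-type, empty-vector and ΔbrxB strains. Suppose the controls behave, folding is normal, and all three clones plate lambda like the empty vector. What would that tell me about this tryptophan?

I'd be tempted to call the tryptophan an essential contact, since a conserved, exposed aromatic residue is a good candidate for binding a partner. A hundredfold window is ample for triplicate plaque assays, so I can distinguish lost protection from noise. But my comparison strains already exist, and none has been through this construction. Their behaving well says nothing about the rest of my new plasmids.

I'm amplifying a large operon and reading only brxB and the junctions. Could Q5 have broken another gene? Occasionally, but random errors should affect a small minority of molecules, and hitting three independent clones is very unlikely. Template carryover doesn't explain the result either, because that would give protection.

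That arithmetic assumes I recover clones without bias, though. Growth in DH10B also selects for plasmids the cells can tolerate, and with native promoters I'm expressing a defence system in a host whose chromosome starts without BREX methylation. The same happens again in ER2683. Wild type evidently establishes itself, but BrxB contributes to methylation as well as defence. If my substitution weakens self-protection while leaving some harmful activity, the surviving colonies could be those with an insertion or deletion elsewhere in the operon. All three could then carry different disabling changes, pass Sanger and plate like empty vector. CD on purified protein wouldn't reveal that, and a healthy deletion strain doesn't exclude it, because absent BrxB and altered BrxB can behave differently. I'd be calling a toxic allele inactive.

I think real loss of function is still the likelier explanation, but this risk is substantial enough that the result alone wouldn't establish it. I'll get whole-plasmid sequences for all three clones from the ER2683 cultures actually assayed. If they're intact, I'll conclude with good confidence that the substitution abolishes BrxB's contribution to protection in cells, without yet claiming a particular binding contact. If they carry separate lesions, I'll suspect toxicity and leave the tryptophan's role in defence unassigned.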